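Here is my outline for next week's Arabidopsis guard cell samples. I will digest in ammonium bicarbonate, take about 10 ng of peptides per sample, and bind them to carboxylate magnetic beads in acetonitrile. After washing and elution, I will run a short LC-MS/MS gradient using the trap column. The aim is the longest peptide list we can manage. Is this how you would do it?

Ten nanograms going onto the beads with no additive is what catches my eye. At that input, ordinary SP2 clean-up costs you identifications. Add mixed-length polyethylene glycol (PEG) first and you will get more identifications and signal than if you had skipped clean-up altogether. At 0.1%, expect a list about a tenth longer than unprocessed digest gives. I know we usually treat PEG as contamination, but excluding it here gives away coverage.

Please prepare an aqueous stock totalling 2%, split equally among PEG 200, 400, 600, 3000, 4000 and 8000. Dose the digest to 0.01% or 0.1% in 15 µL, then continue with your outline. Don't swap in SDS, which still leaves a small loss at 0.1%. Keep the trap and follow the instrument's quality controls, as some PEG gets through.

Start with spare digest, comparing both doses with PEG-free clean-up and unprocessed material under the same vial additive. Then run the guard cells at the lower dose if it gives the full gain with sharp peaks, and otherwise at the higher one.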